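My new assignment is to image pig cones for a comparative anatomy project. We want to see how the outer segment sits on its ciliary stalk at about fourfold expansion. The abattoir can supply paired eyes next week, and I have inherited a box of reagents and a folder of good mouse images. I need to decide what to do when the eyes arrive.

Ordinarily I would fix for 15 minutes in 4% paraformaldehyde, but that can ruin outer segments while leaving tubulin looking normal, as happens in dogs. Canine eyecups hold up better with 3 hours at 4% plus 24 hours at 2%, and still expand about fourfold. I cannot assume pigs behave alike, so I will assign one eye of each pair to each schedule, denaturing both in SDS for 90 minutes at 95°C. I will choose by comparing cone arrestin and rhodopsin staining with unexpanded sections, checking expansion separately.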